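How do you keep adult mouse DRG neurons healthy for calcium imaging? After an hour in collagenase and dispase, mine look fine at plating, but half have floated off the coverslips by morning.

The likeliest problem is the coating, since adult DRG neurons grip poorly on bare glass or polylysine alone. Acid wash the coverslips in 1 M HCl for a few hours, rinse thoroughly and sterilize. Coat with 0.1 mg/ml poly-D-lysine for at least an hour, rinse three times with water and dry. Then add 10 to 20 µg/ml laminin for two hours at 37 °C. Thaw the laminin on ice and remove it just before plating so it never dries.

Next, give the cells time to attach. Plate them in a 30 to 50 µl drop, leave them for one to two hours in a humidified incubator, then run warm medium slowly down the side of the well. Neurobasal-A with B27 and GlutaMAX works well, as does DMEM/F12 with 10% serum. Adult neurons survive without NGF, which can sensitize their responses.

The other candidate is dissociation damage, which may not show until morning. An hour is reasonable with roughly 1 to 2 mg/ml collagenase and 2.5 mg/ml dispase, so check trituration first. Wash out the enzymes twice, because serum does not reliably stop them, then use about ten slow passes each through two progressively narrower fire-polished pipettes, avoiding bubbles. If myelin is abundant, spin through 15% BSA so debris does not cover the laminin.

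To separate these causes, split one prep between your current coverslips and freshly coated ones, and check viability with trypan blue at plating and again after a few hours. Live but loose cells point to the surface, while early death on both calls for gentler trituration and a 40 minute digest. If attachment stays poor, try Cell-Tak or image three to four hours after plating.

For imaging, load 2 to 5 µM Fura-2 AM for 30 to 45 minutes at room temperature, wash for 20 minutes and perfuse gently at 1 to 2 ml/min. Finish with 50 mM KCl to identify healthy neurons.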